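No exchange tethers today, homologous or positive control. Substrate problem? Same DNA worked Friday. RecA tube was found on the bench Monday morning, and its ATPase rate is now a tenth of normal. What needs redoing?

It's almost certainly the RecA. A 90% loss of ATPase activity after being left out explains both failures, and DNA that worked on Friday is unlikely to need remaking.

1. Retire that tube. Adding ten times more is unreliable, because damaged protein can aggregate and interfere with filament assembly.
2. Thaw an aliquot that stayed frozen, or order a new one, and check its ssDNA-dependent ATPase rate against your normal value.
3. Remake any dilutions, filaments and coated beads prepared from the bad tube. Replace the ATP and regeneration mix too if they were left out with it.
4. Run the positive control in a fresh chamber with Friday's DNA. Once tethers return, repeat today's samples and any others that used the tube after it was left out, including negative controls. Friday's data stand if they were collected before then.

If the new RecA also has low ATPase activity, make fresh ATP, buffer and assay reagents. If its activity is normal but you still get no tethers, check the chamber and beads with a protein-free tethering control, then run the DNA on a gel to look for degradation.

Freeze the replacement in single-use aliquots so that a forgotten tube costs only one experiment.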